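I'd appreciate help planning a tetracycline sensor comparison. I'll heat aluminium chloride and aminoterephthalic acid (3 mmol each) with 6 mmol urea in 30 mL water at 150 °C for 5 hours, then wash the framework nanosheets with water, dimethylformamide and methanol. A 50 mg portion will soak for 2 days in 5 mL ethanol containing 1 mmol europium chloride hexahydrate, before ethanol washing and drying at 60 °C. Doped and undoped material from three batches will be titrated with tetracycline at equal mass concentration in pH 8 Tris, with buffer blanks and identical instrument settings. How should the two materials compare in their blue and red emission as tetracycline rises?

Your synthesis should give NH₂-MIL-53(Al) nanosheets, whose aminoterephthalate linkers emit blue light near 430 nm when excited around 330 to 340 nm. Tetracycline absorbs that excitation light and can also quench the linker when adsorbed. Europium held at surface carboxylate and other binding sites emits weakly by itself, but tetracycline chelates it, displaces quenching water and transfers absorbed energy to it.

Could two days in 0.2 M europium chloride destroy the host? That would require breaking up chains of strongly bonded, slowly exchanging aluminium centres. Europium is much larger and binds these oxygen donors more weakly, and mildly acidic ethanol is gentle treatment for a framework formed in acidic water at 150 °C. The soak should load europium while leaving the framework intact.

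As tetracycline rises, both materials should therefore lose blue emission. The undoped sheets should show only that dimming, with no sharp red band. The doped sheets should also develop a growing peak near 616 nm, with a weaker one near 592 nm, since pH 8 favours tetracycline binding to europium. Their starting blue intensity and quenching slope may differ somewhat, so normalise each to its own zero-tetracycline reading.

Plot the 616/430 ratio for each batch. It should climb strongly for the doped material, taking the visible glow from blue towards red, until the europium sites fill, while the undoped material simply fades.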